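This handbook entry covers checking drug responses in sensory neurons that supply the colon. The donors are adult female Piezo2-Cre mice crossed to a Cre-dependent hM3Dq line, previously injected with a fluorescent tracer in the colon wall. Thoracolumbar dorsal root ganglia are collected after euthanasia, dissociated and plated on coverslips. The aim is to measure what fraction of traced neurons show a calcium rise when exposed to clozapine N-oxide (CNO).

CNO reaches these neurons only after they have left the animal. In living females of this cross, systemic or intrathecal CNO can cause dyspnea, and ordinary systemic doses kill, so in vivo work requires expression restricted to colonic afferents. These donors are never dosed, and the standard cross and imaging procedure are appropriate.

1. Load the cells with a calcium indicator that is spectrally distinct from the tracer and any reporter, so that the signals can be separated.
2. Select traced neurons before adding drug, to avoid favoring responders.
3. Record a baseline and apply vehicle, because flow alone can excite mechanosensitive cells.
4. Apply CNO at the usual bath concentration, typically 1–10 µM, to activate the receptor.
5. Wash, then apply 50 mM potassium chloride to identify viable neurons.
6. Repeat with Cre-negative cultures to detect effects unrelated to hM3Dq.
7. Divide the number of viable traced neurons responding to CNO by all viable traced neurons. Summarize by mouse, because cells from one donor are not independent replicates.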